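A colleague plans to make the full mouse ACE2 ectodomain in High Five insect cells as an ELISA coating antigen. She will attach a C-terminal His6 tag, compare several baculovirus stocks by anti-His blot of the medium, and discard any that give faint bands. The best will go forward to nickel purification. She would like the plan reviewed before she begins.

Screening by anti-His is customary, but could discard productive stocks. Human ACE2 ectodomain removes its own C-terminal tag in Sf9 culture, and the mouse protein in High Five might too.

She should grow pilots with and without 1 mM EDTA, blotting for both His and the mouse catalytic domain beside a stably tagged control. Weak ACE2 without EDTA means troubleshooting expression. Control-like His-to-ACE2 ratios mean proceeding unchanged. A low ratio that EDTA improves shows tag loss. In that case, she should try the mouse equivalent of pocket-blocking T371W, omit yield-lowering EDTA, and check antibody binding against wild type.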